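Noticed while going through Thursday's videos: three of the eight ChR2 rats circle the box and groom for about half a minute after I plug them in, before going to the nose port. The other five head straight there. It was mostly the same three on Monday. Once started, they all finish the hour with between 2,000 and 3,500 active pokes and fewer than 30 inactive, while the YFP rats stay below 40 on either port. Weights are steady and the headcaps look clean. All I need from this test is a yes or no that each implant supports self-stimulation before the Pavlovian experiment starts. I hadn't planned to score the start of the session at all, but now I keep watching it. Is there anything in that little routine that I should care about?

No, nothing there needs your attention. Half a minute of circling the box and grooming is ordinary settling after being handled and tethered, and rats are consistent enough in temperament that you'd expect the same ones to do it each day.

You also have your answer. With 2,000 to 3,500 active pokes against fewer than 30 inactive, and YFP rats below 40, all eight implants are a clear yes.

I'd leave the start unscored and move on to the Pavlovian experiment. Give every rat the usual few minutes between plugging in and the first cue, and those three will be done grooming well before it matters.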